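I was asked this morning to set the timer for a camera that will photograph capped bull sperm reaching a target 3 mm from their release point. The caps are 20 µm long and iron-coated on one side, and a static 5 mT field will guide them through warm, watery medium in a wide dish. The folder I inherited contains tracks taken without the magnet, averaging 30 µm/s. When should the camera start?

First I should multiply that speed by 1.6, giving 48 µm/s. A steering field can lengthen the advance per beat without changing beat frequency, probably because restraining head yaw reshapes the tail's wave. Arrival could then come at about 63 seconds, so a timer based on the uncorrected 100 seconds could miss it.

I'll provisionally start at 40 seconds to catch faster cells. The factor is only lightly supported, and helical paths would delay arrival, so I'll measure progress toward the target with the field on before fixing the timer.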